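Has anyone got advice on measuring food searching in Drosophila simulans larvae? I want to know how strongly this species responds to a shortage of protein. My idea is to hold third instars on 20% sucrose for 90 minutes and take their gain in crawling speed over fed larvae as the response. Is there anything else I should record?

Record drinking, and see whether water alone undoes the gain. In foraging third-instar D. melanogaster, your treatment about doubles water intake, and crawling falls to roughly fed levels after 15 minutes on water. The extra speed there is probably due to thirst. That may or may not carry over to simulans, but it is good reason to check before calling speed a protein response.

Compare fed and treated larvae in two separate 15-minute dye assays, one offering water and one offering yeast. Then do the test that matters most. Take a single treated batch, rinse all the larvae briefly and alike, and move half to water and half to new 20% sucrose. Track them 15 minutes later alongside fed larvae that have had the same handling.

A return to normal confined to the water group suggests water balance or sugar load. A return in both suggests the transfer or the wait, while continued speed in both calls for trying protein next.

Until you have that result, describe any gain in speed as a response to the sucrose diet.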